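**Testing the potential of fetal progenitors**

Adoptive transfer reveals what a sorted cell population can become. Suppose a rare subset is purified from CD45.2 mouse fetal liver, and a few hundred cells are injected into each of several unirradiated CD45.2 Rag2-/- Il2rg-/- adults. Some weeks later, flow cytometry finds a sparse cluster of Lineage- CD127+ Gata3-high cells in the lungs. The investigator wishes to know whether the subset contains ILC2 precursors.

The cluster alone cannot answer the question. Although described as ILC-deficient, these recipients may harbor immature lung cells that fall in the same gate. Such cells hardly matter beside a large graft, but they can equal the whole apparent yield of a small one, and a shared CD45 allele conceals their source. Support for this background is descriptive, and it is not seen in every laboratory. Each investigator should therefore measure it in the colony being used.

The decisive step is to demand maturity, because the host cells express neither ST2 nor CD25. Process three groups together: test recipients, animals given no cells, and animals given wild-type marrow. Within the Lineage- CD127+ Gata3-high RORγt- population, count cells bearing both markers. They should be practically absent without a graft and plentiful after marrow transfer. Test recipients demonstrate ILC2 potential when their absolute numbers and frequencies lie well above the ungrafted level.

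Gata3-high cells without these markers may be either host cells or stalled donor progeny, and remain uninterpretable until origin is established, ideally by repeating the transfer with congenic or reporter-marked donors. A negative result also requires independent evidence of engraftment, particularly in unirradiated animals.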